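Anything slow looks incapable if it is judged on a timetable made for something fast.

In thick, cool spinal cord slices, the channel blocker ZD7288 can need about ninety minutes, probably partly because it penetrates slowly. The brief exposures used for thin, warm slices make neurons that depend on its target seem indifferent to it.

Similarly, cancer cells given an inhibitor of the enzyme MTAP can seem resistant on day six, when a sensitive reference line already responds, yet succumb by day twelve. They possibly buy time by making more enzyme.

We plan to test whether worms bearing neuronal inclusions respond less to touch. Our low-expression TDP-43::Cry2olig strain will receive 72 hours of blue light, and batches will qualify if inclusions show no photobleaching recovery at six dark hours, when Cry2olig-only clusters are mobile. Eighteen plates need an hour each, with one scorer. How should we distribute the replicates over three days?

The qualifying test takes its deadline from the quicker material. Cry2olig-only clusters correspond to the thin slice or reference line, and outlasting them may only mean reversing later. If one batch supplied all three days, later replicates could lack inclusions, diluting their effect or measuring leftover damage instead.

TDP-43::Cry2olig inclusions can be immobile at six hours yet dissolve around twelve, with the signal eventually mainly nuclear again. Other labs report mixed results, so establish our own window.

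1. Image at 0, 1, 6, 12, 16 and 24 dark hours. Use separate cohorts, since blue imaging light can reactivate clustering.
2. Count inclusions along 20 micrometers of neurite, subtract age-matched unilluminated counts, and divide by the corrected lights-off count.
3. Stagger illumination so that each batch is scored while this fraction remains near one, provisionally within six hours of lights-off.
4. Include dark-kept and illuminated Cry2olig-only controls in every session, and image siblings to confirm inclusions at scoring time.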